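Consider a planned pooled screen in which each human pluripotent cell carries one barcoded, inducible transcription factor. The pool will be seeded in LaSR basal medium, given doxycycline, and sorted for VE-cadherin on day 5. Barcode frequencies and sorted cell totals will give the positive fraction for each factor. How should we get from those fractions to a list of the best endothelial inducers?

Split the pool among LaSR basal, mTeSR and plain DMEM/F12, each with and without day 2 replating, before ranking anything. The need follows from how the counts arise.

Let N(f,m,r) be the day 5 number of cells carrying factor f in medium m with handling r, and let P(f,m,r) be the number that are positive. The screen estimates

p(f,m,r) = P(f,m,r) / N(f,m,r).

A factor's best performance across the six conditions is

S(f) = maximum of p(f,m,r) over m and r.

Any one condition therefore gives only a lower bound on S, however deeply you sequence. The gap can be large. ETV2 converts about three times better in plain DMEM/F12 than in LaSR basal, and replating moves SOX17 in H9 cells from almost nothing to nearly half. Unequal gaps can reverse a ranking.

To isolate m and r, match growth factors and prior maintenance, and include uninduced pools. If p rises without P rising, after allowing for cells discarded at replating, only purity has improved. Rank by S, then score CD31 and CD34 in each leader's best condition.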